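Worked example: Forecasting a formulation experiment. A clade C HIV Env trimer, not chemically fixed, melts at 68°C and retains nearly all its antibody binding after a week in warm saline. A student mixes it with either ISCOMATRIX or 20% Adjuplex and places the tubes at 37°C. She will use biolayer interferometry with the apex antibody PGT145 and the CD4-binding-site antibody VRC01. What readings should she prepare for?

In Adjuplex, a carbomer-lecithin adjuvant, she should prepare for background with both antibodies by day three. In the saponin-based ISCOMATRIX, about half the binding may last the week. Predicting that PGT145 fades while VRC01 persists assumes simple opening, but the loss resembles general degradation, and thermostability does not prevent it. She should sample Adjuplex at 0, 2, 6, 12, 24, 48 and 72 hours and report each response as a percentage of its untreated starting value. Few trimers have been characterized this way, so she should confirm with native gels.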